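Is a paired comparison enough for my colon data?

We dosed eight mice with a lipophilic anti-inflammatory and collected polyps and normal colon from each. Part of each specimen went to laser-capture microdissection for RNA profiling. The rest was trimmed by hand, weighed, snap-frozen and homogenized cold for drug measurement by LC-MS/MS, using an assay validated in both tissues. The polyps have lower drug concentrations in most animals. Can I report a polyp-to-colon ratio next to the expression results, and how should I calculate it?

Yes, the ordinary paired analysis fits. For each mouse, take the natural log of the polyp concentration divided by the normal colon concentration. Average the eight values, calculate a 95% t interval with seven degrees of freedom, and exponentiate the mean and both limits. That gives you a geometric mean ratio with its interval. If you assayed several polyps from one mouse, combine them first so that each animal counts once, and show the pairs in your figure.

Seeing laser capture and a lipophilic drug together did make me check your workflow. When drug is measured in the captured pieces themselves, losses during handling or extraction can differ between tissues enough to swap their ranking. Spiked standards won't flag that, so each tissue has to be referenced to homogenates from the same animals.

Your captured material only supplied RNA, though. The drug values already come from homogenates and never went through sectioning or a wait on the microscope stage. There is no microdissection loss to correct, so report the ratio as one of total tissue concentrations.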